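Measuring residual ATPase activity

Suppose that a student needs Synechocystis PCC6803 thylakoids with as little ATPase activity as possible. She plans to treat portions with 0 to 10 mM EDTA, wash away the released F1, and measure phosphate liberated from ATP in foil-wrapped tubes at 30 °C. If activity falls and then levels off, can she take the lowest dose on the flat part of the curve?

She can. An EDTA curve needs more care when the readout is light-driven NADPH production, because Synechocystis membranes stripped at 10 mM lack phycobilisomes and, in modest light, run at about half speed until those antennae are restored. Her reaction takes place in darkness, however, and ATP hydrolysis needs no light harvesting. Restoring antennae would add nothing to the measurement. She should subtract a blank without membranes, express phosphate release per unit of chlorophyll per minute, and choose the lowest EDTA concentration that brings activity down to its floor.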